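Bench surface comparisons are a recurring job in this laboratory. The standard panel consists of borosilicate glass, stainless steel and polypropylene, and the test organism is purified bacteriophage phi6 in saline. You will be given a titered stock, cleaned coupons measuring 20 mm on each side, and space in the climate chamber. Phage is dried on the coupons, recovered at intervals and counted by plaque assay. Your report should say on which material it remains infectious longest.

1. Define the question. For natural splashes, use identical drops and report their density, because spreading belongs in the answer. Otherwise, match infectious units per wetted area. A beaded drop leaves a denser deposit, and a tenfold density difference can shift survival severalfold.

2. Photograph a 2 µL saline drop on each cleaned material beside a scale. Measure its footprint, because equal volumes can wet very different areas.

3. Calculate density as concentration × volume / total wetted area. Never divide by the coupon's area, since most of it receives no phage.

4. Give every material the same density, several logs above detection. This step matters most. Preferably, spread one dose and volume over an equal marked area, checking that the liquid neither retracts nor escapes. Failing that, use concentration = target density × footprint / drop volume. For 10⁴ plaque-forming units (PFU) per mm², a 3 mm² footprint needs 1.5 × 10⁴ PFU/µL in a 2 µL drop. Report doses and drying times, because this alternative leaves both unequal.

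5. Include a tenfold lower density on each material, so that you measure the density effect yourself.

6. Hold temperature and humidity fixed, since both affect decay, and sample from deposition until titers are undetectable. Fit log titer against log time without time zero, allowing curvature. Report crossings of one common detection limit with confidence intervals, so that endpoints are comparable.

7. Plot log survival time against log density. A shared curve suggests that density explains the ranking, while gaps at equal density suggest other effects, such as metal ion release.

8. On one material, confirm that two combinations of dose and area with equal density survive similarly. This is needed because the evidence comes from glass and coated glass and does not fully separate density from drying speed. It does not cover porous, soiled or continuously wet surfaces.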